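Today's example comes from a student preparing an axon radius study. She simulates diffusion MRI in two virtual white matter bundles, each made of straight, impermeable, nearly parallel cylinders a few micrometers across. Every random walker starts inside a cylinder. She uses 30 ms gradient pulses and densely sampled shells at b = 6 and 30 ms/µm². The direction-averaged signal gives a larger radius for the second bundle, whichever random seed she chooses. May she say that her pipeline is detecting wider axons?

She may. Think about what would make us hesitate in a brain. There, thick glial processes can retain signal at high b and inflate the radius, and they would do so on every rescan. We would therefore compute one radius from the spherical mean and another from the spherical variance, since a single axonal compartment requires them to match.

But where did she put her walkers? They all start inside cylinders, and none can leave. There is no other compartment to supply signal, so she has no need to search for one with a second estimator.

She carries on with the ordinary calculation. For each shell, she divides the spherical mean by the unweighted signal and multiplies by √b to get y. Then r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with shell 1 the lower shell and κ = 7γ²G²δ/(48D₀). Here γ is the gyromagnetic ratio, G the gradient amplitude, δ the pulse duration, and D₀ the diffusivity she programmed. Her long pulses satisfy δ ≫ r²/D₀, and she can read the increase as wider cylinders.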